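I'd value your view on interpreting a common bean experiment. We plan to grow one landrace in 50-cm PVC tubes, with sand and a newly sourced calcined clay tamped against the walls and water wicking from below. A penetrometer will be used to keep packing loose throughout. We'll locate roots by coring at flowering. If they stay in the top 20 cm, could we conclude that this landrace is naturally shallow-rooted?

Most reviewers would ask about compaction, but your penetrometer checks deal with that.

My concern is that you would assign a trait to the plant after seeing it in only one kind of container. Whatever the apparatus does to all its occupants can pass for their natural habit.

Soybean in wick-watered sand and calcined clay develops shallow roots and stunted shoots when the PVC has no liner. Since you are coring, you have no handling reason to use one, and your tubes match that arrangement. The cause is unknown and bean may behave differently, but the suspected error runs towards exactly the result you describe. You could wrongly write off a deep-rooting landrace, so that conclusion wouldn't be safe.

Use polyethylene sleeves, open at the base to preserve wicking, and include replicated bare tubes for comparison. Measure rooting depth and shoot mass in both. Deeper roots with sleeves would implicate the bare tubes, while equal depths would count against that explanation. Beforehand, take some beans right through to maturity in lined tubes of your new clay. Good wicking doesn't exclude a product that causes necrotic leaves or early death, and you need healthy plants before describing their roots.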